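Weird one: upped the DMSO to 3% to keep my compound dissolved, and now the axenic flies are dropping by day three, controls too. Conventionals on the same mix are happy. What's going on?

It's most likely the DMSO, assuming your controls are vehicle controls. Solvent tolerance can depend on the microbiome, and 3% alone can kill axenic adults within days while conventionals survive. The mechanism and exact threshold aren't known, so aim for 0.25% or less in both groups and verify it on your food. I wouldn't assume your conventionals are unharmed just because they're alive.

Two other causes are worth considering:

- The axenic food may have been handled differently. DMSO added to the surface or stirred into nearly set food can leave much higher local concentrations. Mix it in at about 50°C after autoclaving, and feed both groups from that batch.
- This axenic cohort may be weak or contaminated. If so, flies will probably die without DMSO too. Plate homogenates on MRS and LB, check that the food hasn't dried in the hood, and rederive if needed.

To tell these apart, run 0, 0.25, 0.5, 1 and 3% DMSO from a fresh bottle, without compound, in both groups. Three vials of 20 flies each for five to seven days should do. Deaths that rise with dose implicate the solvent, deaths at zero point to the flies or base food, and no deaths suggest the previous mix or bottle. Confirm that survival at your chosen level matches solvent-free food in each group over the full assay length.

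For keeping the compound dissolved, I'd try these in order:

- If the stock concentration is the limit, try dry DMSO, gentle warming and sonication. A twelvefold stronger stock gets you to 0.25%, but check that it dissolves fully before filtering.
- If it precipitates on dilution, add it slowly to warm, vigorously stirred food, or try hydroxypropyl-beta-cyclodextrin. Ethanol at 1% or less suits some compounds. Each needs its own vehicle control in both groups.
- If neither works, lower the dose or feed a fine, even suspension in sterile food or killed yeast paste.

Don't interpret compound effects from this run, because unequal solvent toxicity can look just like microbial protection. Rerun both groups with the same new formulation.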